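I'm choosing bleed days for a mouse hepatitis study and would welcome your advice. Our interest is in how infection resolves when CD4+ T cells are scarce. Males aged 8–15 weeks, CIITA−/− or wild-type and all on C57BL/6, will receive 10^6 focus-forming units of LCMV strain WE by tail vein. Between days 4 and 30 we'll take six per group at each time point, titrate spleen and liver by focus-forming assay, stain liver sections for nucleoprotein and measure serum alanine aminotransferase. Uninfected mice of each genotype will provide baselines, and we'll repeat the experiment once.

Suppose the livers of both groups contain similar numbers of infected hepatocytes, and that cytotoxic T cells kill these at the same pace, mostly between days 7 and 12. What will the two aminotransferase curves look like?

The two curves should essentially overlap. Expect aminotransferase near baseline or slightly raised on day 4, a steep climb around days 6–8, a peak somewhere around days 8–12, and a fall towards baseline over the following week or so.

LCMV does little direct damage to hepatocytes, so the enzyme in serum mainly comes from cells killed by cytotoxic T cells. It is cleared quickly enough to follow that killing with only a short lag. Similar numbers of cells dying at the same pace will therefore give peaks of similar height and timing.

Deleting CIITA also removes most MHC class II expression, so one might wonder whether it affects the infection in ways beyond the shortage of CD4+ cells. To separate these curves, though, it would have to change how many hepatocytes die or when, and you have taken both to be equal. There is no good reason to expect it to alter enzyme content or clearance appreciably, and your uninfected mice will show any baseline difference.

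I would bleed on days 4, 6, 8, 10, 12, 15, 21 and 30. The two-day spacing brackets the rise and peak, day 15 captures the decline, and the last two points show whether recovery holds, alongside your titers and nucleoprotein staining. Individual peaks can vary severalfold, so compare the groups on a log scale.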